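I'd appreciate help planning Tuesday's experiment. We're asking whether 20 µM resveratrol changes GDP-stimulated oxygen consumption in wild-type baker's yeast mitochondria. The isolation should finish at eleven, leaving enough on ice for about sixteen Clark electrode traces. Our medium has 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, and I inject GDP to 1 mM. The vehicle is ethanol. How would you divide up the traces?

The standard plan would be to randomize eight traces per group and average everything, but that assumes the aliquots respond alike. Your first may rise about 2.3-fold with GDP, while the rest rise only about a quarter all afternoon. That makes one increment roughly five times the others, and no ordering can share it between two groups.

At eleven, run GDP on an untreated aliquot and give the result its own line in your report. Always add ATP before succinate, and write down each start time. Begin ethanol controls 15–30 minutes later, subtracting each baseline from its rate after GDP. Once two consecutive increments agree within your normal error, start balanced blocks of ethanol, resveratrol, resveratrol, ethanol. Estimate the effect from those blocks alone. The increment may be only around 50 nmol O/min/mg, so use the control scatter to judge how many blocks you need.

Save an aliquot for a last ethanol trace to confirm that the response stayed level. These approximate sizes rest on one laboratory's strain, so go by your own controls.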